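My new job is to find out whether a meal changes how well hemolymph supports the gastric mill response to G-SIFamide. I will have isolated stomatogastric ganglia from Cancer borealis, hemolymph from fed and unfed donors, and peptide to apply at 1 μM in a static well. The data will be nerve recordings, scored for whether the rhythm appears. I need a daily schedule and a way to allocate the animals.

Allocation matters most. Testing both hemolymphs on every ganglion would save crabs, but a single static incubation with 1 μM peptide in hemolymph largely stops the peptide from evoking this rhythm again. On rechallenge in unfed hemolymph, I should expect it roughly a tenth as often. Alternating the order would just spread that loss over both conditions.

Could I wait it out? The evidence on long washes is limited, but 2–6 hours does not appear to help. Nor could I trust a healthy-looking trace, since the peptide still quickens the pyloric rhythm and the dorsal gastric (DG) neuron usually keeps bursting. A retest at 1 μM in saline would tell me little, as that seldom evokes the gastric mill rhythm even in fresh ganglia.

My schedule will therefore run as follows.

1. I randomize each ganglion to one hemolymph type. Any benchmark at 10 μM in saline gets its own ganglia, because it also suppresses later responses.
2. I collect fresh hemolymph from donors fed an hour earlier or unfed for at least 24 hours, and keep it chilled.
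3. I desheath the ganglion, build a 300–500 μL petroleum jelly well and allow at least 30 minutes of rest.
4. I give 15 minutes of saline, then 15 minutes of 1 μM peptide in saline, a control that leaves no detectable suppression. Static wells can warm by 3°C, so I handle every incubation alike.
5. I superfuse saline for 60–90 minutes.
6. I give 15 minutes of hemolymph, then 15 minutes of hemolymph with freshly added 1 μM peptide.
7. I score the rhythm by inferior cardiac bursts of at least one second, with pyloric interruptions and coordinated lateral gastric, anterior median and DG firing. DG may skip cycles.

I will order enough crabs for independent groups and count only each ganglion's first strong exposure.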